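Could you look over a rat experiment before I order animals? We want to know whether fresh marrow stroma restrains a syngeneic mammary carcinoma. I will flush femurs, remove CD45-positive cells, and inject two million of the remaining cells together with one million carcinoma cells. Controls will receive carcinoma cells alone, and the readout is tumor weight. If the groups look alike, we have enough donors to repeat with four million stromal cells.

Build the experiment around 100,000 stromal cells instead. In mice, suppression by fresh marrow stroma can be clear at one stromal cell per ten tumor cells, slight at equal numbers, and absent at two per tumor cell. Both of your proposed doses could therefore miss an active preparation.

Keep the carcinoma dose at one million, and give separate groups 0, 100,000, one million, or two million stromal cells. Add a 30,000 group if you can, since the best dose may be lower still. About twelve animals per group and weighing at two weeks are reasonable starting points, adjusted for your tumor's variability, growth rate, and humane endpoints. Include 100,000 CD45-positive cells as a specificity control.

The evidence for this pattern is narrow, laboratories report mixed results, and rats may respond differently. Let this fresh titration decide your dose, then confirm the best one with new donors. If nothing suppresses growth, report that conclusion only for the doses you tested.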